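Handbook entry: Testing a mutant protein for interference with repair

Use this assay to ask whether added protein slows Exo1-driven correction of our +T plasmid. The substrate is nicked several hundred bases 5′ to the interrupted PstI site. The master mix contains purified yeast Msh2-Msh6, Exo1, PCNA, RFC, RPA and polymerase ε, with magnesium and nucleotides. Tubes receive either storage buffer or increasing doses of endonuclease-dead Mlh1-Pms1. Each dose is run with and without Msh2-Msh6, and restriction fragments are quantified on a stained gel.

1. Check what can incise the DNA. With active Mlh1-Pms1, a nick within about five nucleotides of the extra T can combine with PstI nicking of the insertion-free strand to mimic repair. Such reactions need a background tube lacking only polymerase, with Msh2-Msh6 retained. The only Mlh1-Pms1 in this assay is catalytically dead, so proceed with the standard controls.

2. Confirm that the mix contains polymerase ε. It does not displace strands, so omitting Msh2-Msh6 gives a reasonable baseline. With polymerase δ, that omission can raise displacement, and you would forgo the subtraction and test mispair-binding-defective Msh2-Msh6(F337A).

3. Equalize storage buffer across the tubes and incubate them for the same time. Otherwise, salt or glycerol carried in with the protein could be mistaken for inhibition. Choose a time before repair plateaus, so that slowing is visible.

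4. Stop the reactions, purify the DNA, and digest with PstI and the linearizing enzyme. Digest a plasmid with an intact PstI site alongside them, because incomplete digestion would understate repair.

5. Run the gel and image it below saturation. For each lane, divide the summed fragment signal by the sum of fragments and full-length linear DNA, and multiply by 100. Taking the ratio within a lane compensates for uneven recovery and loading.

6. At each dose, subtract the value without Msh2-Msh6 from the value with it. This allows for sites restored after nonspecific Exo1 excision. Reduce Exo1 if that baseline obscures the signal.

7. Plot the differences against dose and keep the raw values with the plot. A reproducible decline relative to the buffer tube indicates that the added protein interferes with Msh2-Msh6-dependent repair under these conditions.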